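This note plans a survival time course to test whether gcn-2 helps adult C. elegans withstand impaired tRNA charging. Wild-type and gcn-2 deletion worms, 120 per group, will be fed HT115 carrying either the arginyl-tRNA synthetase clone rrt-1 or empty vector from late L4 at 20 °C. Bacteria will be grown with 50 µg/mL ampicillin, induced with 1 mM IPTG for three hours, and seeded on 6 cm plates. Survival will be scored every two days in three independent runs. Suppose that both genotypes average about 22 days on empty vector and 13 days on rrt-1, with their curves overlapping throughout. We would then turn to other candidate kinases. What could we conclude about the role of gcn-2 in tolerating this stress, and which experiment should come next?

The fall from 22 to 13 days argues against failed RNAi, and the matching empty-vector curves argue against a baseline difference hiding an effect. Three runs of 120 worms, scored every two days, should also reveal any substantial separation.

The severity of the stress is harder to dismiss. GCN-2 responds to uncharged tRNA by slowing translation initiation, which reduces demand for charged tRNA. That could save a worm with a moderate shortage, but if undiluted RNAi leaves too little synthetase to sustain essential protein synthesis, both genotypes could die on the same schedule. A stronger stress could therefore give a smaller genotype difference, and nothing in this single-dose design excludes that. Compensation by another kinase is possible, but overlapping curves do not favor it over an overwhelmed defense.

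You could conclude only that gcn-2 gives no detectable survival advantage at this strength of adult rrt-1 knockdown.

Before turning to other kinases, I would repeat the comparison across an RNAi dilution series, using 100%, 50%, 25%, 10% and 0% rrt-1 bacteria made up with empty-vector bacteria at constant total density. Measure rrt-1 mRNA to confirm that knockdown is graded and comparable between genotypes, and measure eIF2α phosphorylation before deaths begin to see whether the treatment engages GCN-2.

If gcn-2 is protective, I expect the mutants to die earlier at intermediate doses, with the curves converging at full strength. I am confident that the single dose cannot settle the question, but give only about even odds that a difference will emerge. If the curves overlap from mild to severe knockdown, moving to other kinases would be justified.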